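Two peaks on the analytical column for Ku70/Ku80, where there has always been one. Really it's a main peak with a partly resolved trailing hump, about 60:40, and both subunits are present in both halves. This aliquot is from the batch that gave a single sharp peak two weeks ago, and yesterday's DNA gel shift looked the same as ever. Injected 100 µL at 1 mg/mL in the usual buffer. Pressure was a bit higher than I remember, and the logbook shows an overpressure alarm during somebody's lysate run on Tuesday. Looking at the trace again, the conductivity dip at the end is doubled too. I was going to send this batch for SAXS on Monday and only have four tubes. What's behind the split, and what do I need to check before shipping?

The column is almost certainly responsible. The conductivity dip comes from small buffer components, so its doubling means everything is taking an uneven flow path. Tuesday's overpressure probably left a gap or channel in the bed, or lysate has partly blocked the inlet filter. Your normal gel shift also suggests the Ku is fine.

Don't thaw another tube to troubleshoot. Instead:

1. Look for a gap under the top adaptor, cracks or discolouration, and warn the other users.
2. Inject 100 µL of 1% acetone and follow A280. A split or shouldered peak confirms a fault unrelated to your protein.
3. If the column design allows, replace the top filter, clean at low flow according to the manual, and lower the adaptor to close any gap.
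4. Repeat the acetone test. If it still splits, try another column. A sharp peak there means the original needs repacking or replacing, while another split points to the loop, valve or fittings.
5. Run any leftover Ku from the opened tube, spun for ten minutes, on a column that passes. About 20 to 50 µg is enough.

With a single peak, ship on Monday, including exactly matched buffer for subtraction. If no good column is available, I'd still ship, ideally after a quick DLS check for aggregates, and request SEC-SAXS on the beamline's column.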